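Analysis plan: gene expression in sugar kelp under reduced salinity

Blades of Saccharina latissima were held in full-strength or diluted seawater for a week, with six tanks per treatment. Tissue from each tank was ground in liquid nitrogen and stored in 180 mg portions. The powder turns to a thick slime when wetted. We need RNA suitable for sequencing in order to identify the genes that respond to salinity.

RNA will be extracted with CTAB, cleaned with chloroform without phenol, precipitated with lithium chloride and treated with DNase. Sliminess alone would not justify this choice. In agar-producing red seaweeds, the lengthy procedure loses RNA, and quick guanidine lysis with a silica column recovers roughly four or more times as much. Saccharina, however, is a brown seaweed, whose phenolics and alginate tend to defeat columns, so the customary method is appropriate. We will confirm yield and integrity on three portions of one powder, then process all twelve samples.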